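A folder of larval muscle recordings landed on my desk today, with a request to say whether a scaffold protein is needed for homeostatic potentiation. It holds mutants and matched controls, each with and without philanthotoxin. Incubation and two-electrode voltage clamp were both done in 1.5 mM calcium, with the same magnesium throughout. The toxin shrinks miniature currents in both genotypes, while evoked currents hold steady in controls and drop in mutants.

A rushed verdict of "required" would be wrong if the mutant had simply been unable to express potentiation in a calcium-poor bath. That risk arises with recordings at about 0.3–0.5 mM, where even a total failure can disappear once calcium reaches physiological levels. These files were collected at 1.5 mM, however, so that explanation is ruled out. They are also clamped currents, which spares me any worry about nonlinear summation.

I'll do the standard analysis on what I have. For each muscle, I'll divide the average evoked current by the average miniature current to obtain quantal content. Then I'll compare toxin with no toxin inside each genotype, and test whether the increase differs between genotypes. A synapse that fully offsets a halving of its miniatures releases twice as many quanta. I'll report untreated release alongside.

If controls show the rise and mutants lack it, my answer will be that the protein is required for this potentiation at 1.5 mM calcium. That doesn't identify which stage fails, but it answers the question without further recordings.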